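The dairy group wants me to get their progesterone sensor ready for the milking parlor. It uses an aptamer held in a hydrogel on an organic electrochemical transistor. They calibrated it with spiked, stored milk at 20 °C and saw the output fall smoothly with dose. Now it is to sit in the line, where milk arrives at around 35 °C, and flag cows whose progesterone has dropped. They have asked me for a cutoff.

What would a tiny signal mean in that line? It might mean little hormone. It might also mean plenty of hormone binding to an aptamer that no longer changes shape. Progesterone has no charge, so I depend on the DNA layer getting thinner or thicker, and warm milk may give that layer a different starting structure. The output could even climb with dose. Carrying over the old cutoff with a new zero could flag the wrong cows.

I therefore need curves in low-progesterone milk at 20, 25, 30, 33, 35 and 38 °C. On each device I'll let the baseline level off, then add increasing spikes a quarter of an hour apart, in triplicate, with a nonbinding control.

I'll preserve plus and minus signs when fitting S = Smax·c/(K + c). Putting their decision concentration into the 35 °C fit gives the cutoff. If the response vanishes near line temperature, we need a thermostatted chamber with its own calibration.

I know of reversal only for cortisol aptamers in saline, so milk must be tested directly.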